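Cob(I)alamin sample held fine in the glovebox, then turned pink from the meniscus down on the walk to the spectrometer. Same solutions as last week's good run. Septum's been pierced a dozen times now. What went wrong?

Air almost certainly got in through the worn septum. Pink means oxidation to Co(III), and a change from the meniscus down points to oxygen in the headspace. A leak would go unnoticed inside the glovebox, and last week's run largely clears your solutions.

For the next attempt:

1. Fit a new septum, preferably thick butyl rubber, that has spent at least overnight in the box. Add everything before capping so that it stays unpierced.
2. Check the cuvette rim for chips and the cap for tightness, since either can cause the same leak.
3. Let the cuvette reach room temperature before sealing, because cooling draws air through any gap.
4. Carry it in a sealed jar closed inside the box, with the spectrometer already blanked. Scan immediately and again after ten minutes. The sharp peak near 390 nm should hold, whereas growth near 475 nm indicates Co(II), and near 350 and 525 nm, Co(III).

To test the seal without spending sample, take a cuvette of lightly reduced methyl viologen on the same walk. Use barely enough dithionite to turn it blue, as an excess hides leaks. If it bleaches even with a new septum, switch to a cuvette with a greased glass stopcock or PTFE valve.

The pink sample can usually be reduced again in the box if it is free cobalamin.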